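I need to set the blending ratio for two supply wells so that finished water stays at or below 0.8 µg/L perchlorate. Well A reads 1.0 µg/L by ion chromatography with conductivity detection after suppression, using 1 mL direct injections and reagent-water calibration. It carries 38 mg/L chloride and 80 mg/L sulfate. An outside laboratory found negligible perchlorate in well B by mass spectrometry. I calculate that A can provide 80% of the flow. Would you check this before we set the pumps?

Establish well A's recovery before fixing the blend. Its anions can distort perchlorate enough to lower readings by 30–50%, especially with big injections and trace concentrations.

Add 1 µg/L to comparable perchlorate-free water, inject 1 mL, and calculate R as its area divided by a matching reagent-water standard's area. A's maximum share is then 0.8 ÷ (1.0/R). If R were 0.6, that would be 48%, and your proposed blend would exceed the target. Findings differ between laboratories, so measure R yourself and confirm A by mass spectrometry before setting the pumps.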